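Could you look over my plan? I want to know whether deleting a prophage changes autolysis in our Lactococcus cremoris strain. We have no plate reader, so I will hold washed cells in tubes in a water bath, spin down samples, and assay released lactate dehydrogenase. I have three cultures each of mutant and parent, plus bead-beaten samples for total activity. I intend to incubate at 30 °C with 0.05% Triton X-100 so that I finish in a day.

Make detergent-free tubes at 37 °C your central comparison, within a design that tests every culture at 30 and 37 °C, with and without Triton. Whatever the readout, permeabilizing both strains can remove a membrane-dependent difference, while plain buffer at 30 °C may release too little enzyme to expose one.

Express supernatant activity as a percentage of total activity, subtract the starting value, and compare strains within each treatment. Incubate lysate alongside to check that the enzyme stays active. If you must cut tubes, keep both 37 °C treatments.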